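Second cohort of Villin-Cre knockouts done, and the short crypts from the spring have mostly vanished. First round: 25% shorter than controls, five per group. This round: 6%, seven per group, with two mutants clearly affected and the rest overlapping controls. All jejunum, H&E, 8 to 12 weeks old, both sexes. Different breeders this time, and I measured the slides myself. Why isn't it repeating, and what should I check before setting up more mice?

Most likely the first cohort overestimated a small effect, perhaps helped by differences in measurement. Five per group gives a noisy estimate, and crypt depth is sensitive to section angle, position along the gut and who chooses the crypts. The two affected mutants could still reflect a real, variably penetrant phenotype, so I wouldn't drop it yet.

First, have someone code and shuffle the slides from both cohorts, then remeasure them together. Take 20 to 30 crypts per mouse, using only those with a lumen visible from base to mouth, and treat each mouse as one data point. Count cells per crypt side too, as that is less sensitive to stretching and shrinkage. If the spring difference collapses, it was measurement. If it holds, see whether the mutants or the controls shifted, since unusually deep spring controls would suggest infection or another environmental change.

Next, check deletion, which is the best biological explanation given the new breeders. Villin-Cre can be mosaic, and undeleted crypts can replace disadvantaged mutant ones. Regenotype everyone, including a deleted-allele PCR on ear or tail, because germline recombination can leave some mutants and controls carrying a null allele. Then stain your existing blocks for the protein or the floxed exon. If the two affected mice and the spring mutants have the most complete loss, you have your answer, and flox/null mice or acute deletion with Villin-CreERT2 should be more consistent.

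Then plot each mouse by parents, cage, sex and age. Clustering by parents suggests genetic background, while clustering by cage suggests microbiota. Check for diet or health report changes, and whether controls were littermates both times.

Breed again only after that. Use cohoused littermates from several pairs, a narrow age window, and Swiss rolls taken at a fixed distance from the pylorus, with EdU two hours before harvest. Power for the smallest effect you care about. With a 10% standard deviation, detecting a 10% difference takes about 17 mice per group.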